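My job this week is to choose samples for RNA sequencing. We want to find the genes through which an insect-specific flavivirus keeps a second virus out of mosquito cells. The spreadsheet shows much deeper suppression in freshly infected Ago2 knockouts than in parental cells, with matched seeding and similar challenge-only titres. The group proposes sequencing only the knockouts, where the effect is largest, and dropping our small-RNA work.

Both decisions assume that the knockouts show real exclusion, and I see no viability data. Without Ago2, a mild virus can become destructive. I could spend our budget sequencing dying cells. Matched seeding misses later injury, and the challenge-only wells never experienced the first infection.

Before ordering libraries, I will follow both lines with the first virus alone through our harvest day, using microscopy and MTT. For each line I will put viability, 100 × infected signal / mock signal, beside exclusion, log10(challenge-only titre / pre-infected titre). Evidence for this kind of damage is narrow, so I need our own measurements.

If both stay comparably healthy, the knockouts are worth including. If they deteriorate, their deeper suppression probably reflects injury, which could conceal loss of the normal mechanism. I could not then even say that Ago2 is unnecessary.

For now I will plan around parental cells and keep the small-RNA work, because these titres have not ruled out RNA interference.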